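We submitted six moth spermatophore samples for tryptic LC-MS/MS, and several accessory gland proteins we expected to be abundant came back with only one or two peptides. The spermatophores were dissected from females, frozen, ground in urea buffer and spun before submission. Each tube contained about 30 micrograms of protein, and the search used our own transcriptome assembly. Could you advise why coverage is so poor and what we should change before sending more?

The likeliest cause is that these proteins were discarded in the pellet, since much of a spermatophore resists urea alone. Thirty micrograms is ample. I would ask for the reanalysis in points 2 and 3 first, because it needs no new material.

1. Improve extraction by grinding in 5% SDS with 50 mM DTT, heating at 95 °C for 10 minutes and sonicating. Omit urea when heating, as it carbamylates proteins. Agree on S-Trap or SP3 cleanup with the facility, and have any remaining pellet digested directly.

2. The proteins may have been cleaved during or after transfer, producing peptides a strict tryptic search misses. Repeat the search with semi-tryptic specificity. If coverage rises, collect immediately after mating, freeze promptly and use protease inhibitors. Keep the semi-tryptic setting even then, since the male's own proteases may start cutting before you can collect.

3. Your assembly may contain truncated or redundant entries. Check that the targets are full length, and look at total as well as unique peptides. Many good but unassigned spectra would point to the database.

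4. Small, repetitive or glycosylated proteins may offer few usable peptides. Digest the sequences in silico, and add chymotrypsin or Glu-C digests if necessary.

Before sending six more, submit one spermatophore sample split into urea supernatant and SDS-extracted pellet, alongside virgin male glands. Good coverage in the pellet confirms extraction loss, while good coverage only in glands suggests processing or limited transfer.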